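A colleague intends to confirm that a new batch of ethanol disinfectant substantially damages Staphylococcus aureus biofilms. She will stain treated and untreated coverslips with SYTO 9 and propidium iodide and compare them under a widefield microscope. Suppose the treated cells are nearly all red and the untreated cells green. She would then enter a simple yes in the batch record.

Go ahead as planned. The concern with these dyes arises when green is used to quantify survivors, because ethanol-treated staphylococci can form hollow green rings that look live at widefield resolution but are probably damaged. Reports vary by lab, so a survival figure would call for her own check with sharper images and plating.

Here she needs only evidence of substantial damage, and nearly everything treated is red. Reclassifying the few green cells could only strengthen that conclusion. With that contrast against the control, she should record yes.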